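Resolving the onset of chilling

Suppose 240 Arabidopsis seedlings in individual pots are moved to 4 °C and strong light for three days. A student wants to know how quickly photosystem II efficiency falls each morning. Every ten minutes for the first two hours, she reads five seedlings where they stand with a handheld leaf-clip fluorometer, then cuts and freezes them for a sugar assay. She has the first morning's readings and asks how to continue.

Keep the ten-minute schedule and plot the means against time. For each seedling, calculate ΦPSII = (Fm′ − F′)/Fm′ from its steady fluorescence, F′, and its flash-induced maximum, Fm′.

Saturating flashes become a concern when the same plants receive them more often than hourly through days of cold and bright light, which can inhibit photosynthesis. Here every seedling is harvested after its only reading, so no value carries the effects of earlier flashes. Slowing to hourly sampling would merely lose the early decline that the student wants to see.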